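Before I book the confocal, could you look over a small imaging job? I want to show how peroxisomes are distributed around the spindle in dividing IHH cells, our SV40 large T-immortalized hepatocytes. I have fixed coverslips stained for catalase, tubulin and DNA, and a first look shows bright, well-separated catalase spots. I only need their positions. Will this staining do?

Go ahead with the catalase staining you have. Peroxisome labelling fails in IHH cells when the marker relies on targeting signal 2, as thiolase and PTS2-GFP do, because the line lacks their receptor, PEX7. Catalase enters through the PTS1 route, which works in these cells, and you are asking only where the organelles are. Collect z-stacks through whole dividing cells, set the background with a coverslip lacking primary antibody, and map the spots relative to the spindle poles. There is no reason to change the marker or the line.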